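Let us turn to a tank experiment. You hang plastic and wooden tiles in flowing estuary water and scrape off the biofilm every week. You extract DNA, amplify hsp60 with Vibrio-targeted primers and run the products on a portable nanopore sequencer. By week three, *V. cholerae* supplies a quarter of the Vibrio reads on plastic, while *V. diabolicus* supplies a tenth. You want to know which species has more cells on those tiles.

You cannot take that ranking from the reads. Whichever sequencer you use, it sees only what the PCR delivered. *V. cholerae* and *V. vulnificus* tend to come out too high, by around twofold when they hold a quarter of the reads. Each has two chromosomes with an hsp60 copy on both, and primer affinity may add to the effect. Meanwhile, *V. diabolicus* can come out severalfold too low. Your apparent runner-up could be the leader, and simply dividing by copy number would miss that.

So count cells of your main species, mix them equally, and take that mixture from extraction through sequencing. Sum both gene copies within each species. Its read share divided by its cell share is its efficiency. Now divide every tile read share by the matching efficiency, and rescale the answers to sum to one. Test the correction on uneven mixtures before you rank anything.

The evidence for these rough sizes is narrow. Different primers, strains or cycling could even flip the direction, and your own mixtures will tell you.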